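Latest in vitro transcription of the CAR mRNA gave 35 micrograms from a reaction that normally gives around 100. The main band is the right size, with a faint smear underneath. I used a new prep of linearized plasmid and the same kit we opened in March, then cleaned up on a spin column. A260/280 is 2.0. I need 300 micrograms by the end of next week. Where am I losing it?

My best bet is the new template, since that is what changed. Residual salt, ethanol or phenol inhibits T7, and leftover bacterial RNA inflates the DNA reading. RNase A from the plasmid prep could also explain the smear. Treat with proteinase K (100 to 200 micrograms/mL, 0.5% SDS, 30 minutes at 50°C), extract with phenol/chloroform, ethanol precipitate and wash with 70% ethanol. Confirm the amount on a gel.

Next is the aging kit. Warm and vortex the buffer until any precipitate dissolves, and assemble at room temperature. Last is the column, as many top out around 100 micrograms and some at 50. Check its capacity and elute twice with warm water.

To separate these, run small reactions with the new template, the repurified template, and the old template or kit control. Measure RNA by Qubit before and after cleanup, since free nucleotides swamp A260. If the control works and the new prep doesn't, it's the template. If everything is low before cleanup, it's the kit. A large drop afterward means the column, so switch to LiCl precipitation.

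Once yield recovers, pool four or five reactions. Order a fresh kit today as insurance, because even ten reactions at your current yield would meet the deadline, provided the smear stays faint and a test electroporation gives normal CAR expression.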